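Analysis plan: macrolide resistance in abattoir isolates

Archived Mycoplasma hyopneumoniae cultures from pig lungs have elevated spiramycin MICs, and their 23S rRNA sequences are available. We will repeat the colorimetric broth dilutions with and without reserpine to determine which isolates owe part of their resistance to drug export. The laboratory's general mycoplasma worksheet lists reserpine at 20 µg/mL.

The worksheet's 20 µg/mL is growth-inhibitory for this particular species and could produce false efflux calls. We will substitute 5 µg/mL, which can still reveal MIC decreases of hundreds of times.

Tolerance is poorly documented outside laboratory strains. Each isolate will therefore be cultured without spiramycin, in reserpine or matched solvent, with colonies counted every 24 hours for four days. Later yellowing or lower counts will trigger retesting below 5 µg/mL. Only isolates growing normally will be scored, with a repeatable MIC decrease of at least fourfold taken to suggest export.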